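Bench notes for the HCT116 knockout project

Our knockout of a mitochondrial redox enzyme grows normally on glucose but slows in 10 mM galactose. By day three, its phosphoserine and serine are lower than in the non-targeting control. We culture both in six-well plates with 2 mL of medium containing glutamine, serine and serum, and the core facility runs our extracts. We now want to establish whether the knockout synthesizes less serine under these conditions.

1. Plate enough wells for two labeling times and an unlabeled set, in triplicate or more for each line. Give the knockout extra cells to offset its slower growth, and wait 72 hours in galactose for the phenotype to develop.
2. Prepare concentrated [U-¹³C₆]glucose, even though these cells grow on galactose. Glucose reaches 3-phosphoglycerate (3-PG) rapidly. Galactose feeds glycolysis sluggishly, and glutamine would give us only weak 3-PG labeling to work from.
3. Try several doses on spare wells and keep the lowest giving strong 3-PG labeling, to minimize disturbance. For calculating volumes, 10 µL of 200 mM stock in 2 mL gives about 1 mM.
4. Pipette the chosen amount straight into each well's three-day-old medium and swirl. Washing or refeeding would alter the very state we want to examine.
5. Quench one set at 10 minutes and the other at 30. Keep to the clock, because we rely on label arriving before glucose can undo three days of adaptation.
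6. Request ion chromatography–MS for 3-PG and phosphoserine, plus HILIC–MS for serine, so that we see precursor, intermediate and product.
7. Express each as M+3 over the summed M+0, M+1, M+2 and M+3 signals, after natural-abundance correction. Fractions allow comparison despite different pool sizes.
8. Read 3-PG before the products, since poor precursor labeling can mimic poor synthesis. If both lines label it well and alike, lower knockout phosphoserine and serine fractions indicate a later block. Otherwise, normalize them to the 3-PG fraction and call the result approximate.
9. Use the 10-minute samples if phosphoserine levels off. Our medium contains serine, so its diluted signal may need the 30-minute samples.
10. Check the unlabeled set for raised 3-PG and reduced products, which would support a pre-existing block. This matters because the approach has not been widely validated.

A negative result leaves open a defect that glucose relieves immediately. A positive one shows altered use of added glucose, without quantifying flux on galactose or revealing the cells' ordinary carbon source.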